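Dear student,

The tagged fragment used to trace yeast prion aggregates lacks one folded end of the protein. It looks innocuous, yet it can hide a mutation's effect on aggregate size, possibly by recruiting helpers that split the clumps.

Neuroscientists face something similar when recording pipettes detect fewer connections than imaging does, perhaps because leaking pipette solution quietens synapses. Each tool touches what it measures and seems to alter it. Now consider your project.

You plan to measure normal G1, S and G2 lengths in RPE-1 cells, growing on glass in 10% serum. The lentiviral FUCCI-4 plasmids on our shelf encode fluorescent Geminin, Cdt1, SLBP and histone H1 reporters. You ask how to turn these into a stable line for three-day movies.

Your histone would join chromatin much as the fragment joins aggregates, and, like the pipette solution, could act before recording starts. Stable lentiviral H1-Maroon1 can impair proliferation in U2OS, on limited evidence and by an uncertain mechanism. In RPE-1 this is only a suspicion, but you could overestimate cycle length.

Unlike the yeast worker, you need no replacement tag, because the other three reporters resolve your phases. Delete H1-Maroon1 before packaging, select each vector with its own antibiotic, and compare growth with parental cells. Matched lines with and without the histone would settle its effect. Also keep the cells brightest for both Cdt1 and SLBP out of your G1 gate. In U2OS they are often quiescent or senescent, so locate your boundary by staining a parallel culture for low Ki67 and high p21.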